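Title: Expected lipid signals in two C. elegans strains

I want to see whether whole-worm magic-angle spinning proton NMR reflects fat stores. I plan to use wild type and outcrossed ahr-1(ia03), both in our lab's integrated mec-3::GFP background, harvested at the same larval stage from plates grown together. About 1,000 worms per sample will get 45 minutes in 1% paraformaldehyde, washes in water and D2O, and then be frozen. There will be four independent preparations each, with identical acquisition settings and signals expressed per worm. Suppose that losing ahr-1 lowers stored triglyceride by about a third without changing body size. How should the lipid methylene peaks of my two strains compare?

Let's begin with what makes the peak. The methylene signal near 1.3 ppm comes mostly from mobile fatty acyl chains, and triglyceride in lipid droplets gives strong, narrow lines. Membrane lipids give broader signals, although spinning brings some of them into view. We therefore have a signal that tracks stored fat, sitting on a background from other lipids and a little protein. If triglyceride supplies roughly 70 to 90% of it, losing a third lowers the peak by about 23 to 30%. The background would have to dominate to hide the change, which is unlikely in well-fed worms.

Next we follow the fat through preparation. Paraformaldehyde reacts mainly with proteins and leaves triglyceride essentially untouched. Water and D2O can wash out small metabolites, but they won't extract neutral fat. Freezing may merge droplets, yet their lipid stays in the sample and becomes mobile again on warming. To change our answer, these steps would have to remove or immobilize substantially more fat in one strain, and we have no reason to expect that with matched handling and measurement temperature.

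We might also wonder whether the GFP transgene alters metabolism. Both strains carry the same insertion, expressed in a handful of neurons, so any general effect is shared. It would need a strong interaction with ahr-1 to distort the comparison, and the one-third reduction we are supposing already applies to these strains.

So we should expect a smaller methylene integral per worm in ahr-1(ia03), at roughly 70 to 75% of wild type, approaching two thirds if triglyceride supplies nearly all the signal. Because stage and body size match, expressing it per worm loaded into the rotor gives a fair comparison, and the lower peak will reflect the smaller fat store.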